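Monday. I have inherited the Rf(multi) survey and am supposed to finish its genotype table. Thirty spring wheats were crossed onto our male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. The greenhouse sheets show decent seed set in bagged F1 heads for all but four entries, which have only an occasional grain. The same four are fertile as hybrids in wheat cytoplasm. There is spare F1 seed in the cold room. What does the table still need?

It is tempting to write "nonrestorer" four times, but these counts cannot support it. A nearly sterile F1 can give normally restored backcross progeny that have the very same single copy of 1BS. The wheat-cytoplasm hybrids tell me that the cytoplasm is involved, but not that 1BS is at fault. I will mark the four as pending and judge them in the next generation.

First, I will sow the spare seed and pollinate the F1 plants with the 1RS.1BL maintainer. The F1 must be the mother to pass on kotschyi cytoplasm. Since the maintainer has no 1BS, any intact arm in the progeny must be the candidate's.

Second, I will pick out 1B + 1RS.1BL seedlings with markers. Eggs transmit the chromosome normally, so I should sow twice as many as I want to score.

Third, I will put a known single-dose restorer, the sterile tester and wheat-cytoplasm controls on the same bench. I will bag heads before flowering and work out seeds per spikelet plant by plant.

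Fourth, I will compare the carriers with the single-dose control. I expect that to set about two seeds per spikelet, against about three for full fertility. A family that matches it has a functional restorer, and that is the outcome I would bet on.

Fifth, any family that stays sterile gets further backcrosses and a second tester before I call it nonrestoring. An arm that has physically lost the locus should keep failing. Restoration can vary sharply between testers, so I will also check directly any hybrid we intend to use.

Could I save work by growing the occasional selfed grains as an F2? No. Pollen without the restorer competes badly in this cytoplasm, so the expected sterile quarter can all but vanish.

The cause of such F1 sterility is unknown, though background may contribute. With so few accessions behind the advice, I cannot enter "restorer" untested either.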